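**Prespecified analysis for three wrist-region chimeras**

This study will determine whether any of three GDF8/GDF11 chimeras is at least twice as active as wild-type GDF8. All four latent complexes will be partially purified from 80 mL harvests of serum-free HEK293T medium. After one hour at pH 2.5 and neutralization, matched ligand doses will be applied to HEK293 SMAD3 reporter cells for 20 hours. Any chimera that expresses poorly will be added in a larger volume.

Total luminescence will not be accepted as ligand activity, because acid-treated HEK293T preparations of this type activate these reporters even after empty-vector transfection. Untreated samples miss the effect, and a chimera needing extra volume could appear falsely potent.

An identically purified empty-vector mock will therefore be tested at every volume used, both treated and untreated, alongside treated buffer. A buffer response will prompt buffer exchange and repetition. Activated samples and mock will also be measured with and without 100 nM GASP1, a selective GDF8/GDF11 blocker to which the background is resistant. Comparable doses of pure mature ligand will verify inhibition.

If background could move any chimera across the twofold threshold, all four proteins will be retested using the protease TLL2. Reporters in 96-well plates will receive 50 ng of TLL2 plasmid per well, followed by latent complex after 24 hours, with mock, GASP1 and no-TLL2 controls.

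*A reviewer asks, "What produces the extra signal, and does your plan hinge on that?"*

A co-purified host ligand and changes in salt or pH are candidates, but neither is confirmed. The mock detects the background and TLL2 avoids it under either explanation. We will retain acid results only where background cannot change the verdict, and otherwise use TLL2.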